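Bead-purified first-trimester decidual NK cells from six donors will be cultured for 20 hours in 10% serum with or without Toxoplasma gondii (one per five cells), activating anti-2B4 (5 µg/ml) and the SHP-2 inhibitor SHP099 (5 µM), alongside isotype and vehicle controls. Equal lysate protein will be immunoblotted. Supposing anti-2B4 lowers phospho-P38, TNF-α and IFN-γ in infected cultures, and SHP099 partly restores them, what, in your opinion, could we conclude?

Could SHP099 simply be killing cells? At 5 µM for 20 hours, extensive death seems unlikely, and it would more naturally lower cytokines than restore them. Stress can raise phospho-P38, so I would check viability, but toxicity poorly explains all three recovering.

Next I follow the cytokines. Phospho-P38 stays inside cells, but IFN-γ is secreted, and TNF-α reaches the membrane and is shed. Without a secretion block, most of the 20-hour output probably leaves with the discarded medium. The blot measures what remains at harvest, so a weaker band could mean less synthesis or faster release. That matters because 2B4 can activate as well as inhibit NK cells. However, the parallel fall in phospho-P38, which supports production of both cytokines, makes reduced synthesis the likelier explanation.

I would conclude that 2B4 engagement dampens P38 phosphorylation and cell-associated TNF-α and IFN-γ in infected cultures, probably partly through SHP-2, provided SHP099 raises them more with anti-2B4 than with isotype. Partial rescue does not establish a second pathway, and these data do not prove that P38 drives the cytokine changes. I would assay the supernatants before extending the claim to secretion.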